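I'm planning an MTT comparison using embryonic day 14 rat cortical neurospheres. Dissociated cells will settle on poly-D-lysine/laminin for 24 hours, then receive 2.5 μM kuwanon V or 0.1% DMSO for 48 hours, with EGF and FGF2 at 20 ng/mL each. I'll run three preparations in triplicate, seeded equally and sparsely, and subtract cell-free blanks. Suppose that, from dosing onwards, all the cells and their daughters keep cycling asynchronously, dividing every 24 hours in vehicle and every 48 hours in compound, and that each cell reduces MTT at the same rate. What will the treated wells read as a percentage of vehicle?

The blank-corrected signal is proportional to cell number when each cell reduces MTT at the same rate. Both arms share the first 24 hours, so attachment losses and any early growth give a common starting number, N, which cancels in the ratio. Over the next 48 hours, vehicle cells double twice to 4N, while treated cells double once to 2N. Asynchrony smooths the growth curve without changing those factors.

One concern is that 2.5 μM kuwanon V might kill cells, since MTT alone cannot distinguish death from slower division. Losing a fifth of the treated cells would lower the reading from 50% to 40%. However, the supposition that every cell and daughter keeps cycling excludes such loss. Toxicity would matter when inferring a mechanism from a measured result, but it does not alter this prediction.

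The other question is whether the measurement treats both arms alike. Vehicle wells finish with twice as many cells, so crowding or signal saturation would affect them more and would not cancel. A 10% shortfall in vehicle signal would raise the ratio to about 56%, but sparse seeding and only two doublings make substantial compression unlikely. Likewise, a phenolic compound could reduce some MTT directly in treated wells only. At 2.5 μM, against MTT typically near 1 mM, that contribution should be small, and blanks containing the compound would remove it.

The treated wells should therefore read about 50% of vehicle after blank subtraction, from 2N divided by 4N. Under the stated assumptions, this reflects a doubled cycle time with no loss of viability.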